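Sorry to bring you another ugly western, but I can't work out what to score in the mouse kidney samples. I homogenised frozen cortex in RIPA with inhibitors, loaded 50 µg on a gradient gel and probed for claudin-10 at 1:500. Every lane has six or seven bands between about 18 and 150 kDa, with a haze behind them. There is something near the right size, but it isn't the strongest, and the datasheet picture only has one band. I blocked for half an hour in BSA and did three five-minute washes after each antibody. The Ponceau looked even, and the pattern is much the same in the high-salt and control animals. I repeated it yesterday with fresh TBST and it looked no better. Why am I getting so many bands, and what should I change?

My best bet is nonspecific antibody binding, encouraged by a heavy load, concentrated primary and short block. Load 15 to 20 µg, block for an hour in 5% milk in TBST, and try the primary at 1:1,000 and 1:3,000 overnight at 4°C. Wash four times for ten minutes after each antibody.

Next, suspect the secondary, especially if it is anti-mouse. Kidney contains endogenous IgG, which gives bands near 25 and 50 kDa, and sometimes 150 kDa if incompletely reduced. Run one strip without primary. If bands persist, dilute the secondary further, and use a rabbit primary with a cross-adsorbed secondary, or one that recognises only native IgG.

Claudins can also aggregate when boiled, so compare your usual preparation with 37°C for 30 minutes in fresh reducing sample buffer. Upper bands that fade as the monomer strengthens suggest aggregates.

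Expect claudin-10 at roughly 20 to 25 kDa, but don't score it yet, since light chain runs there too. Include medulla as a positive control and, ideally, knockout tissue to establish identity. Transfected and untransfected cells test recognition, but native claudins sometimes run higher as SDS-stable oligomers, so check any persistent upper band against the knockout or a second antibody before dismissing it. The right band needn't be the strongest.

If it stays messy, enrich membranes by spinning a cleared, detergent-free homogenate at 100,000 g for an hour, or switch to a knockout-validated antibody. Quantify the verified band or bands against total protein.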